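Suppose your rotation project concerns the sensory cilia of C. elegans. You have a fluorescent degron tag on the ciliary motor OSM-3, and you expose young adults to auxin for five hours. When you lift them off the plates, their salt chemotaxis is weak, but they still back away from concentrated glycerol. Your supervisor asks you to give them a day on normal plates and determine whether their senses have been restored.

Find out when each response fails under constant auxin before you interpret that day off. Test both at intervals between about 1 and 24 hours, starting the groups at different times so that they reach the assay equally old. Do it in adults, since larvae may lose the responses in another order.

Why go to this trouble? A cilium might work for a while on material already delivered. That explanation is unproven, but you can measure the delay whatever its cause. If glycerol avoidance takes longer than five hours to fade, of course it looked healthy when you checked.

Now remember that moving the worm does not put the motor back. Image the tag and count every hour of low signal, including those on normal plates. Once that count passes the delay for avoidance, avoidance may collapse, even as chemotaxis returns. Retest chemotaxis alone and you could announce recovery in an animal with a new defect.

So run both assays at removal and one and two days later, with age-matched controls. If avoidance stays poor while the tag is faint, it may only be waiting for more motor.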